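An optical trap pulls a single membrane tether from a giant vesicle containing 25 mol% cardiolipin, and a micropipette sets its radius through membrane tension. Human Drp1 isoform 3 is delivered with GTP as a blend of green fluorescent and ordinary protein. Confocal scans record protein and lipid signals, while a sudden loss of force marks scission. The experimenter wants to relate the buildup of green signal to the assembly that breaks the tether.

Start from what generates each signal. Let a scaffold contain L labeled and U unlabeled subunits. With brightness b per labeled subunit, its intensity is I = bL. If the labeled fraction in solution is f, the inferred size I/(bf) equals L + U only when both forms incorporate equally.

Scission, however, can occur with L = 0. A broken tether therefore cannot establish that the visible molecules work. To learn that, we must set U = 0, which leads to this procedure.

1. Make candidates and check solubility and aggregation. Monomeric EGFP can go on either terminus, though both fusions are impaired. BODIPY-FL iodoacetamide can preserve lipid stimulation, but raises basal activity, possibly through aggregation, and has not been shown to support severing. Alexa 488 maleimide, used in tenfold excess for an hour at room temperature, essentially removes stimulation.

2. Test catalysis at U = 0, with wild type in parallel. Incubate 1 µM protein and 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Measure phosphate release by malachite green with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC).

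3. Calculate S = rate with liposomes / rate without. An unresponsive probe gives S near one and is rejected. Halving both rates leaves S unchanged, so compare absolute rates too.

4. Test binding at U = 0 by incubating the probe with tubes for ten minutes, washing and imaging.

5. Restore U once both tests pass. One workable blend is 0.5 µM C-terminal fusion with 0.5 µM unlabeled protein, in the same buffer with 1 mM GTP at 25 °C.

6. In the lipid channel, compare the fraction severed with unlabeled Drp1 at equal radii. If it falls, reduce f, after confirming at least about 20 mol% cardiolipin and radii below 200 nm.

Laboratories disagree about these probes, particularly the better terminus, so let your own measurements decide.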